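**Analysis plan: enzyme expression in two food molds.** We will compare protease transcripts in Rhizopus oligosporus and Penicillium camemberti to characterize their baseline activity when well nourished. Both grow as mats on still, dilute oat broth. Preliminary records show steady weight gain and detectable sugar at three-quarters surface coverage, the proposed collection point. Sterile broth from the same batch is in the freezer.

Weight gain and leftover sugar are the only evidence that these mats are nourished, and both can persist after free amino acids are exhausted. We will therefore stage cultures by their broth.

For each mold, we will assay amino acids in filtered, deproteinized broth from 10% coverage onward, dividing by the sterile reference concentration. Harvest will be scheduled while about half or more remains, with similar levels confirmed in every experimental dish. Coverage guides from oomycetes may not transfer, so this pilot will also check whether another nutrient runs out first.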